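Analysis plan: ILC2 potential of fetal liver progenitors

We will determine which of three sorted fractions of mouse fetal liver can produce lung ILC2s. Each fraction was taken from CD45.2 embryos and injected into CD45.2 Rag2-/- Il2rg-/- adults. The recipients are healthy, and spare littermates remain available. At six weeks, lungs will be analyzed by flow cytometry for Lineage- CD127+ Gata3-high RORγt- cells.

Cells will be scored as donor ILC2s only if they also express ST2 and CD25. Host lungs can retain a few Lineage- CD127+ cells, some Gata3-high, that lack both markers, so Gata3 alone could make an unproductive fraction look productive. Because evidence is limited and laboratories differ in detecting these cells, we will stain identically conditioned, untransplanted littermates alongside recipients. The ST2+ CD25+ gate must be essentially empty in those littermates and populated in wild-type marrow recipients. Counts and frequencies must clearly exceed background. Fractions yielding only marker-negative cells will be reported as inconclusive.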